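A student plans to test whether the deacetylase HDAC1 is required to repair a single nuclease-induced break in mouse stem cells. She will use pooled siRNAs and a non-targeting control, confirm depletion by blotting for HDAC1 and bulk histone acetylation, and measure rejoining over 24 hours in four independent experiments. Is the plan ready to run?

Her validation is global, but her question is local. Partial inhibition leaves some activity, and a strong stimulus can call on it. Fibroblasts whose p53 is restrained by large T protein still switch on p53 targets under severe, sustained damage, probably because enough p53 escapes.

Here the break could gather the HDAC1 that the siRNAs spare, so any requirement would be underestimated. This is only a suspicion for HDAC1, but another deacetylase, SIRT1, can accumulate late at a break despite a strong knockdown.

The plan therefore needs a local measurement. She should immunoprecipitate chromatin for HDAC1 and a substrate mark, such as H3K56ac, before cutting and throughout repair, amplifying beside the cut. Wherever the control clearly exceeds background, she should divide knockdown occupancy by control occupancy, after subtracting IgG from each. If HDAC1 still arrives, unchanged repair settles nothing, and she should repeat these checks with a degron or knockout.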